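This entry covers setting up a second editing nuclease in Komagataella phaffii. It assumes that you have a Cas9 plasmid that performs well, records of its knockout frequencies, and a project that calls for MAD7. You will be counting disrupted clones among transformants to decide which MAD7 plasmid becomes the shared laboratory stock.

Disrupted clones arise only when nuclease reaches the nucleus, and Cas9's SV40 localization signal can serve MAD7 poorly.

1. Give human-codon MAD7 one C-terminal signal from the host's Set7 protein, because this can improve editing tenfold.
2. Cross Set7 and SV40 with several coding sequences, because the choices interact and the ranking rests on limited evidence.
3. Using one GUT1 guide, score 40–70 random transformants each for poor glycerol growth, which reveals disruption.
4. Count transformants too, because host codon optimization can reduce both yield and editing.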